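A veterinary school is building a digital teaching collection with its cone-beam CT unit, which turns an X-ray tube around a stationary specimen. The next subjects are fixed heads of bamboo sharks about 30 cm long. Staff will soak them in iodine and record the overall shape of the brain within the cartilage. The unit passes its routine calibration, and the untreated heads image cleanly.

The preparation follows from the tube's mixed spectrum, a property it shares with laboratory micro-CT.

Imagine a beam with equal soft and hard components, and an object transmitting fractions a and b of them. One object gives the reading p₁ = −ln[(a + b)/2]. Two in line give p₂ = −ln[(a² + b²)/2]. Whenever a and b differ, p₂ < 2p₁.

Reconstruction assumes that readings add, so it renders the missing attenuation as a dark bridge between the objects. Iodine-soaked lenses form just such a pair, with brain nearby. Untreated lenses absorb too weakly to reveal this, and uniform calibration cannot erase a local deficit. The remedy is to eliminate the pair.

1. After baseline imaging, keep the head damp and cut a small opening at each corneal margin.
2. Sever the suspensory ligament and accommodatory muscle, then take out both lenses without pulling. Retain the eye cups so that the optic nerves and brain stay put.
3. Leave the cranium whole, since iodine travels in through the skin, mouth, nostrils and neck.
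4. Stir at room temperature in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v). Exchange it every second day, planning on ten days.
5. At each exchange, image a trial head, air and water identically. Calculate HU = 1000 × (g − g_water)/(g_water − g_air) from grey values g, treating cone-beam values as approximate.
6. Overlay the baseline and search for orbital streaks. The physics is established, but observations in fish are few and do not fix the error's magnitude.
7. Plot profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, away from ventricles. Finish when the slowest has distinct margins, good contrast and a declining interquartile range.
8. Record shrinkage by region as 100 × (initial width − final width)/initial width.

Where dissection is forbidden, leave the lenses and label nearby brightness as uncertain.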